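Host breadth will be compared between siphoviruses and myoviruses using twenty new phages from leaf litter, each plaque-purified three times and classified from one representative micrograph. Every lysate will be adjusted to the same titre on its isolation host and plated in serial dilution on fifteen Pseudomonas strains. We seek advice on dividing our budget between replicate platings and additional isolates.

Unequal doses often distort such comparisons, but matched titres and dilution series address that.

The analysis does, though, count each tube as one organism. When a unit is really a mixture, its error recurs in every replicate drawn from it. A lysate with two phages would score their combined hosts under whichever shape was photographed, potentially making that group look broader with reassuring precision.

Fund verification before either option, because three rounds of plaque purification can leave two unrelated phages in one stock. Each score belongs to a lysate until then. Assemble reads from every assayed stock de novo, inspect all well-covered contigs, and replace the single micrograph with measurements of many intact particles. Where two genomes accompany clearly different tails, use relative tape measure gene lengths for a provisional match. Identify plaques on susceptible strains by genome-specific PCR, controlled with uninfected lawn. Separate, verify and retest mixed stocks, or omit them, and spend what remains on replicate platings of verified phages.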